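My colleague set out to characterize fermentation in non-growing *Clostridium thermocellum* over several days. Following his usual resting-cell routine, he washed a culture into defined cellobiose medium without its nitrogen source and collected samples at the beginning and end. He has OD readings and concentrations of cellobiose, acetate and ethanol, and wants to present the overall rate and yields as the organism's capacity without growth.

These cells lacked nitrogen for well over 24 hours, about the point at which such starvation stalls fermentation, possibly because glycolytic enzymes need ammonium. His average probably understates their capacity.

He should repeat the run under sulfur limitation, with urea restored, no sodium sulfate and cysteine reduced tenfold to 0.01 g/L. Timing begins when growth stops, after roughly one doubling. Rates and yields should use cellobiose consumed less half the glucose released, in moles, with the declining rates reported period by period. Because supporting evidence is narrow, he should check how long fermentation persists.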